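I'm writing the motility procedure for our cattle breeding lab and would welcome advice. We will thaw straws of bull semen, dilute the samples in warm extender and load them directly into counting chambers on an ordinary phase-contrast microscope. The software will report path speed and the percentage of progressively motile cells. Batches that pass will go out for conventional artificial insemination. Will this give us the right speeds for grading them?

Yes, your setup measures what you need. An ordinary recording does mislead when bull sperm carry magnetic microcaps and will be steered in a static 5–10 mT field. Those swimmers move about 1.6 times as fast along their paths with the field on, and must be assessed in it. Your cells carry no magnetic material and will never be steered, so their speed without a magnet is the relevant one.

1. Standardize the thaw and the wait before reading, so that batches are treated alike.

2. Dilute to the concentration recommended for your analyzer, which limits confusion between crossing tracks.

3. Use chambers of one depth, warmed to 37 °C, and let any drift settle before recording.

4. Sample several areas of each chamber with fixed camera and software settings.

5. Report path speed and progressive motility separately, since a fast cell may be swimming in circles.

Grade each batch against your usual acceptance limits, using the speeds exactly as measured.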